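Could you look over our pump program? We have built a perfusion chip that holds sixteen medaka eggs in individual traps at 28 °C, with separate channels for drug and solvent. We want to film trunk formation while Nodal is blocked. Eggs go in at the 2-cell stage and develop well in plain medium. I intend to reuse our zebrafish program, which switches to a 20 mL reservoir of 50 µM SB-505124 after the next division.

The essential change is to open the drug valve later. SB-505124 reportedly makes medaka disintegrate when it arrives before the blastula stage, and there is no reason to expect perfusion to protect them.

Load the eggs with their chorions on and run plain medium, making sure no inhibitor reaches the traps during priming. About 6–8 hours after fertilization, inspect every trap. Switch manually once the embryos are blastulae, at stages 10–11, and exclude any stragglers. Allow for the tubing delay, since the drug must arrive before gastrulation.

Reduce the reservoir concentration to 7.5 µM, which is enough for medaka. That takes 15 µL of 10 mM stock in 20 mL. Match the solvent in the control channel and keep both flowing while you film to about 45 hours.

By late segmentation, look for whole embryos with absent somites, a badly malformed central nervous system and, often, cyclopia. Tally any that break apart separately.

This condition has limited support, from static wells, so run siblings in a plate to check that your chip behaves similarly.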